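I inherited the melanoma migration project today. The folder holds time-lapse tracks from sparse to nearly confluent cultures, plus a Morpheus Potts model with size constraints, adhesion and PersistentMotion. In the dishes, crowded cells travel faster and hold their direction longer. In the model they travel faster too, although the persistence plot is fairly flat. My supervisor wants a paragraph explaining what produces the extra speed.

That flat persistence bothers me. Why would cells gain speed among more obstacles without travelling any straighter? Nothing in this model guarantees that a cell's pixels stay attached, so propulsion could be driving fragments through the neighbours. I would never see that in centroid tracks.

Before writing, I need dense movies with individually coloured cells, and a count of connected components for every cell that respects the periodic edges. I'll plot the proportion with multiple components at each density.

The deciding test is the same density series with ConnectivityConstraint switched on and all else untouched. The slope could flip. Since rejected moves might also hamper solitary cells, I'll compare those with our sparse cultures and recalibrate if required. I don't know which settings are susceptible, so I'll repeat this over reasonable propulsion strengths and contact energies.

If the gain disappears when cells stay whole, my paragraph must say that this model does not yet explain our cultures. If it remains, I'll drop ingredients one by one, and the persistence mismatch will still need resolving.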